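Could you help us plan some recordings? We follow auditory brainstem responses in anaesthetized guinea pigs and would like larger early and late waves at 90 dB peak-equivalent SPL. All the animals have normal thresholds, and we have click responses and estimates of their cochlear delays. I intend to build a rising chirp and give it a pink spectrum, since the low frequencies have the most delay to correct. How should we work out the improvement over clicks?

Include a white chirp before committing to pink. At this level, low frequencies excite the base too. A click delivers that excitation together with the base's own frequencies, whereas a chirp separates them, which probably explains why basal responses shrink. In people, pink weighting increases this loss and leaves the percentage apical gain about the same, so even wave V benefits less. The evidence is thin and the mechanism is inferred, so test it in your animals.

1. Build white and pink click–chirp pairs, matching magnitude spectrum and energy within each pair. Use your guinea pig delays, because the standard 4.54 × f^(−0.436) ms, with f in kHz, describes humans.
2. Record all four stimuli at your working level, in quiet and in spectrally matched highpass noise. Use cutoffs of 0.5, 1, 2, 4 and 8 kHz, with higher octaves added to cover this species' hearing. Recording the chirps themselves matters most, since shifting click responses assumes that nothing shrinks.
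3. Subtract successive responses to obtain bands for every stimulus.
4. Align click and chirp waveforms within each band, and integrate absolute amplitude around each wave. Set the windows from your animals' latencies, which are shorter than ours.
5. Calculate 100 × (chirp − click)/click per band, bootstrapping over animals. Reliably negative basal values mean that something opposes synchronization. Look for a deeper loss with pink.
6. Check that the band pattern accounts for the unmasked responses, and choose the spectrum on that basis.
7. If wave I gains little, hold off retuning the sweep. First see whether the early-to-late wave interval falls steadily with band frequency, and whether aligning bands on average wave-I latencies enlarges wave I more than aligning on the late wave. Verify any gain from individual alignment on held-out trials, because noise can align too.

Repeat the comparison if you move towards threshold or the animals lose hearing, as the ordering may change.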